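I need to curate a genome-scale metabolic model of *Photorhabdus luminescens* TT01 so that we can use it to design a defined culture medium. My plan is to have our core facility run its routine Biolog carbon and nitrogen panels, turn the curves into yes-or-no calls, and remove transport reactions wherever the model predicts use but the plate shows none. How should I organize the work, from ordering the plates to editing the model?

Every deletion would rest on a negative well, so the negatives have to be sound. A routine run means IF-0a, in which TT01 grows and respires poorly. It also doesn't use inorganic nitrogen in these assays. I could end up removing real transporters and then designing a medium around those mistakes.

First, I'll give the facility a recipe in which TT01 does respire on many carbon sources. The base is ammonium-free M9, made of 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂, pH 6.8, with 1× Dye A. PM1 and PM2 get 0.05% w/v Casamino Acids, a level I'll pilot because the recipe is also written with 0.5% casein. PM3B gets 20 mM D-mannose instead. IF-0a might be inhibitory or just missing something, so I'll copy the entire recipe before adjusting anything.

Second, I'll ask for a plain microplate at 28°C with IF-0a and M9 side by side, matched for dye, cell density, 20 mM mannose and 0.05% Casamino Acids. Both need blanks without mannose, as the amino acids provide carbon too. If only M9 responds, the base matters. If both respond strongly, I'd still need to check weaker substrates and nitrogen plates before accepting supplemented IF-0a. If neither does, we'll examine inoculum, viability and mannose use.

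Third comes the main run. Cells grown on LB agar for 48 hours at 28°C will be suspended to 85% transmittance, diluted 1:100 in the appropriate mix, and dispensed at 100 µL per well. We'll read replicate plates for 48 hours at 28°C, which spares us the RPMI vitamins required at 37°C.

Finally, I'll make calls against each plate's negative control and put the same supplements into my simulations, remembering that the dye reports respiration. Repeatable positives from either fluid will count as evidence of use. Only repeatable negatives from the working M9 assay will put a reaction on my list for review.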